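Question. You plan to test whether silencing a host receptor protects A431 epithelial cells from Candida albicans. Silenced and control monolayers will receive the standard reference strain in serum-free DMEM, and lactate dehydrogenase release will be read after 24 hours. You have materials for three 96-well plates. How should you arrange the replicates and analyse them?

Model answer. Replication helps only if the assay can register damage, and here the fungus must work in a medium inherited from tissue culture. When unlike candidates share such a setting, those furthest from their optimum are underrated. Most clinical vaginal isolates filament poorly in serum-free DMEM and can seem harmless, so comparing them calls for serum-free, phenol red-free RPMI-1640.

Here, however, every infected well receives the reference strain, which forms hyphae and causes reproducible damage in DMEM. The medium can stay.

Run the plates on three separate days, each with a fresh silencing treatment and yeast culture. Give both kinds of monolayer infected, uninfected and fully lysed wells on every plate. Subtract the matching uninfected background, express release relative to full lysis, and average the replicate wells. Then compare silenced with control cells as three independent pairs.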